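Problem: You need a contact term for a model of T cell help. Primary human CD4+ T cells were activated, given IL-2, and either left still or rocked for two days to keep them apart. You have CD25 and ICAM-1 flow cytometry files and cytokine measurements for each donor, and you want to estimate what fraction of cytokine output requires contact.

Action: Check activation before fitting that term. Rocking itself can lower CD25 and ICAM-1 despite prior activation and added IL-2, so expect both to drop. For each donor and marker, calculate log2(rocked/static intensity) across all live single cells from untreated wells. If the values are negative, the cytokine gap combines motion, contact and activation state, and assigning it all to contact may inflate your estimate. Test contact separately by blocking LFA-1 in static wells. Findings vary between labs, so verify the drop in identical plates.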